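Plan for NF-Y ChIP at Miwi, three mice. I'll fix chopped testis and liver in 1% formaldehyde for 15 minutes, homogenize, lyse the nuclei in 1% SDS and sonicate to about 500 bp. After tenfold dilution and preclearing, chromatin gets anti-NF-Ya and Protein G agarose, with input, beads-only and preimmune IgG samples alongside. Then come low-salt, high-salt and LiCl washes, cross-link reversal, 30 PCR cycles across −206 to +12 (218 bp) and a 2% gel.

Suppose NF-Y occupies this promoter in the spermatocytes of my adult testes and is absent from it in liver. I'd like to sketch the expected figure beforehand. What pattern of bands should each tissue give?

The main way this figure could mislead is by recovering promoter DNA without NF-Y on it. Agarose, tube walls and immunoglobulin all adsorb some chromatin, and formaldehyde can create sticky aggregates. To erase the contrast, however, that background would have to approach the specific recovery. Preclearing removes much of the sticky material, the high-salt and LiCl washes strip loosely held chromatin, and a working antibody at an occupied site should give severalfold enrichment or more. Thirty cycles may reveal a trace of background, which the beads-only and IgG lanes will display.

The reagents could also reduce the real signal. Formaldehyde modifies epitopes, and SDS unfolds proteins and can disable antibodies. Fifteen minutes at 1% is moderate fixation for chopped tissue, though, and the cross-links keep NF-Y attached during lysis. Dilution brings SDS to 0.1%, which ChIP antibodies generally tolerate. Sonication breaks some templates within the target, but 500 bp fragments leave plenty of intact 218 bp copies.

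Homogenizing whole testis also mixes spermatocytes with spermatids and somatic cells. This dilutes the occupied promoters, but primary spermatocytes are abundant in adults and carry four copies of the locus each. Condensed sperm chromatin that resists lysis is largely lost with the debris and does not remove the population of interest.

The sketch should therefore show, for testis, a strong 218 bp band in the input, a clear 218 bp band with anti-NF-Ya, and blank or very faint beads-only and IgG lanes. Liver should show a comparable input band, since it contains the same promoter DNA, while its anti-NF-Ya lane should be blank or as faint as its two negative controls. The same pattern is expected in all three mice.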